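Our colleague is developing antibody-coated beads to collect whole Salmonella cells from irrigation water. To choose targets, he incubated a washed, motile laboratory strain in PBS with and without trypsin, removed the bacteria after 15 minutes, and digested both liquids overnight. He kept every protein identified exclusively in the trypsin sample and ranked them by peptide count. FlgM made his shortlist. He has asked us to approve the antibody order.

Lists like this arise from everything that reaches the liquid and survives cell removal. That includes clipped surface proteins, exported proteins and the contents of broken cells. Trypsin can alter the exported contribution too. Washed cells may give almost no detectable FlgM during a short wait in buffer, yet give a clear signal with protease. His filter therefore admits soluble proteins, and beads directed against those may collect no cells.

The order should wait for the following work.

1. Return to the unfiltered identifications and assign each to a surface-anchored, secreted or cytoplasmic class using established biology. This is the correction that most affects the purchase. FlgM belongs in the secreted class, with the note "protease-dependent recovery".
2. Confirm the preparation. A suitable starting treatment for mid-log cells is 2 µg/mL trypsin for 15 minutes at 37°C. Both cell-free supernatants need about 20 hours with fresh trypsin. Matched digestion makes undigested protein an unlikely reason for the blank control, but it cannot restore protein that was never released or was lost earlier.
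3. Examine ribosomal proteins and elongation factor Tu in every sample, and see whether FlgM rises and falls with them. If it does not, lysis is an unlikely source, although that says nothing about attachment.
4. Draw targets from the anchored class and test antibody binding on intact cells. Do not reject a domain merely because it gave no peptides, since even exposed parts of flagellin can go undetected, possibly by resisting cleavage.

The evidence behind this caution is modest, and the mechanism is unknown. Trypsin might stimulate export by damaging flagella, free cell-associated protein, or produce peptides that survive filtration better. If he needs to know, he could try an intact-protein spike before cell removal, an inactivated-trypsin control, and immunoblots of pellets and supernatants. Choosing better bead targets does not depend on settling that question.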